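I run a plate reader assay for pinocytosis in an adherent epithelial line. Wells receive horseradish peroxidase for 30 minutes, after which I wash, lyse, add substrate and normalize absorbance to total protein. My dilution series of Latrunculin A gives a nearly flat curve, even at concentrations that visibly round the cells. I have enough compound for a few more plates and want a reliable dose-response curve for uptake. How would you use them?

Most people would raise the dose or incubate longer for a stronger signal. Neither resolves the ambiguity, because a lysate contains only the peroxidase that entered and stayed. Some cells, such as S2R+, discharge about 40% of ingested fluid within 5 minutes. Latrunculin A can suppress that discharge along with entry, masking a loss of over half the intake.

Spend the first plate on timing, since fly cell values may not transfer. Compare vehicle with one active dose using 1-, 3-, 5- and 10-minute pulses, individually timed, with 30 minutes of total drug contact. Recover sensitivity through more peroxidase or a fluorogenic substrate, and subtract ice-cold binding blanks.

Use the second plate for efflux. Load untreated wells for about 2 hours, wash, add tracer-free medium with drug or vehicle, and measure retained enzyme at close intervals for 5 minutes. Slower loss plus a fading early deficit indicates that both directions are inhibited.

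Then repeat your dilution series at about 1 minute, or less if controls are already curving or lose over a fifth of their load per minute.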